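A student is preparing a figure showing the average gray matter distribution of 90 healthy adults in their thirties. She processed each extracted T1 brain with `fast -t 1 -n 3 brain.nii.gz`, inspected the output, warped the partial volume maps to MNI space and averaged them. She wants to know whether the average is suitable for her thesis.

Keep the average and make the figure.

**When would such an average need rebuilding?** It would if standard MNI priors had guided FAST, even just at initialization, because averaging preserves shared bias. The remedy is to build age-matched priors from prior-free segmentations and use them through final classification.

**Did that happen here?** No. Her command contains no `-a`, `-A` or `-P`, so FAST used no tissue priors.

**Does warping to MNI change the answer?** No. The tissues were already classified, and the warp simply brought them into common coordinates.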